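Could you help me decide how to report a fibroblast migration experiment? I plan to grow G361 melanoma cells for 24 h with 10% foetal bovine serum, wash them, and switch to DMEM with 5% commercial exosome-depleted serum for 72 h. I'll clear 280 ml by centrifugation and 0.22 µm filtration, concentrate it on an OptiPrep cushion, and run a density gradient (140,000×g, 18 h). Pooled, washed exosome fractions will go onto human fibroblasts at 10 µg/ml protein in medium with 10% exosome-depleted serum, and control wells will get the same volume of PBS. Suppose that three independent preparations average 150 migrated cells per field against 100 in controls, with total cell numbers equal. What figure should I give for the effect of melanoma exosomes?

The ratio is 150/100, and equal total cell numbers argue against proliferation or survival as the explanation.

Depleted serum does retain some bovine vesicles, which can band with human exosomes, so it is worth estimating their contribution. Your 280 ml contains 14 ml of serum. If depletion leaves very roughly a microgram or less of vesicle protein per millilitre of serum, that gives at most ten to fifteen micrograms before purification and a few afterwards. A melanoma harvest of this size would typically yield tens to hundreds of micrograms, so bovine vesicles should be a small part of the dose. The gradient and wash also remove most soluble serum protein.

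Both sets of wells already contain 10% depleted serum, with its residual vesicles and its abundant migration-promoting factors. The small bovine addition would have to be exceptionally potent to raise migration by half above that background, which is unlikely enough that I would make no correction for it.

Calculate the treated-to-control ratio for each preparation, and show those three values with their mean and standard deviation. Use n = 3 for statistics, because fields and wells are subsamples.

Report that G361 exosomes at 10 µg/ml increased fibroblast migration about 1.5-fold, or 50%, over the PBS control (150 versus 100 cells per field), with no change in total cell number.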